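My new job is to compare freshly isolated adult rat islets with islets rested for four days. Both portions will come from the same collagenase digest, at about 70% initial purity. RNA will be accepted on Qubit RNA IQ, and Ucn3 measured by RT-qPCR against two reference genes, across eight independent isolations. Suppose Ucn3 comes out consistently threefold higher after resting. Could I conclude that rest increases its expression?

Chance would be the usual objection, but a consistent change across eight paired isolations answers it. I am less comfortable that the fresh and rested material differ in cleanliness, with only an indirect reading to say that they are equally intact. If a contaminant destroys the thing being measured and then fades away, its departure looks like a gain, and an insensitive quality check hides the reason.

Much of my fresh impurity will be acinar tissue, rich in RNase. Should Ucn3 RNA suffer more than the references, I would get a rise without any change in expression. Unequal decay could also push the ratio the other way.

IQ cannot dismiss this. It can look fine for degraded, poorly amplifying RNA from neonatal pig islets, where the first two harvest days, 0 and 1, should be presumed to have an RNA integrity number (RIN) around 2 to 3. Whether rat preparations behave that way is something I must check.

Before reverse transcription, I will run both portions on a Bioanalyzer, and afterwards plot raw reference Ct against RIN at equal input. Matching RINs of 7 or more would argue against degradation, but I would also need both portions hand-picked to similar purity, since losing acinar RNA alone raises Ucn3 relative to the references. If the fresh samples fall below 5, I must recollect them. With IQ alone, I can report only an apparent increase, with integrity unconfirmed.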